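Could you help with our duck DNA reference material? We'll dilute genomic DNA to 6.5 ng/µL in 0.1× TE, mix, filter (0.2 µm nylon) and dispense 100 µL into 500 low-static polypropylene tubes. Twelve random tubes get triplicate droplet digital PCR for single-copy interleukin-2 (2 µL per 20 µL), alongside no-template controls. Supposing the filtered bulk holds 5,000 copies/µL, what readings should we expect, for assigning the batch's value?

Droplet digital PCR divides a reaction into droplets and converts the positive fraction into a concentration using Poisson statistics. A single-copy target counts haploid genomes, and at roughly 1.3 pg per duck genome, 6.5 ng/µL agrees well with 5,000 copies/µL.

Each 2 µL portion supplies 10,000 copies, giving 500 copies/µL in the reaction. With droplets of about 0.85 nL, that is roughly 0.43 copies per droplet and 35% positive droplets, comfortably within the precise range.

Could it matter which tubes you pick? Each receives about 500,000 copies, so random partitioning contributes only about 0.14% variation. A real difference would require a concentration gradient in the bulk, but dilute, dissolved DNA that has been mixed and filtered doesn't settle during dispensing. Variation in fill volume leaves concentration unchanged, and wall losses should be negligible with 650 ng per tube. Your twelve random tubes should therefore be interchangeable.

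Expect about 500 copies/µL of reaction, or 5,000 copies/µL of material after the tenfold correction, with negative no-template controls. As a rough estimate, counting and pipetting will scatter individual wells by 2–4%, and most tube means will fall between 4,800 and 5,200. A one-way ANOVA should show little between-tube variance beyond repeatability. Assign the mean of the twelve tubes, about 5,000 copies/µL, with the usual uncertainty terms for repeatability, homogeneity and droplet volume.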